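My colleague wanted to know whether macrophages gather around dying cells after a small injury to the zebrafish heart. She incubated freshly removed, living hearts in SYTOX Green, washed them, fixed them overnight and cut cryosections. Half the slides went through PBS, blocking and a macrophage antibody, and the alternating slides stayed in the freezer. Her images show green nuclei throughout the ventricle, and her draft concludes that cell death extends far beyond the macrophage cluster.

These images cannot support that conclusion. SYTOX Green can remain localized through fixation and cutting, then spread to every nucleus in PBS, which overstates death. She should warm the reserved slides in a closed box with desiccant, air-dry them in darkness and image them without buffer, mountant or coverslip. She can then immunostain, align the images by tissue edges and holes, and take the dead region from the dry image alone. The evidence for this spreading is qualitative and comes from tumor tissue, so she should also photograph one spare heart section before and after wetting.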